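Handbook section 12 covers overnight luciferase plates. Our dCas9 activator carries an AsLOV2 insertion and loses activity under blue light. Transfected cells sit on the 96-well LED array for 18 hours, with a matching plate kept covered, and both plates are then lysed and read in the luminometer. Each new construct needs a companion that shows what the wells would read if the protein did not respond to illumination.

Use Q513L (full-length phototropin numbering) as your first dark-state control. Over a night of illumination, the customary C450V and the lit mimic I532E/A536E can each still switch roughly 20-fold in a switch whose full range exceeds a hundredfold.

1. Clone Q513L, because it disrupts the relay from flavin to the Jα helix. Removing the cysteine may leave signaling through photoreduction intact, so C450A is no assured alternative.
2. Plate the mutant, parent and insert-free activator in both conditions for all 18 hours at working intensity, because a short test may miss residual switching.
3. Read untransfected wells and calculate (dark − background)/(light − background), because background compresses ratios.
4. Keep the parent's detection range, because conventional mutants may move tenfold or more.
5. Accept a ratio near one only with parent-like dark luminescence, because dead protein is also unresponsive.
6. Suspect residual switching if a mutant responds and the insert-free activator does not, because phototoxicity should affect both.

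Experience elsewhere is mixed, and Q513L may not lock every fusion. Repeat these checks for each construct.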